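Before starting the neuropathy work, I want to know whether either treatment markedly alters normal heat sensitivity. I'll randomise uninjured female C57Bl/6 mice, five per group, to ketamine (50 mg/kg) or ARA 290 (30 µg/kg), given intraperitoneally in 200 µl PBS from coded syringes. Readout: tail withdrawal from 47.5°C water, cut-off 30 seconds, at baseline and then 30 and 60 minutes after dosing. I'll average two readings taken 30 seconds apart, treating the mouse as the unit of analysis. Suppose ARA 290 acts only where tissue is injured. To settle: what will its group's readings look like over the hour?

I picture the mouse being picked up, restrained and having its tail dipped twice, then being scruffed, injected and returned to its cage. On the stated assumption, ARA 290 has nothing to act on in a healthy tail, and a needle track in the abdomen should not change that. Any movement in latency would have to come from the procedure.

My first thought is stress-induced analgesia. Restraint and injection can lengthen withdrawal times, but the effect of such brief handling is usually small and fades over minutes to tens of minutes. By the first post-dose test the mouse has rested for half an hour, and the restraint used for testing was also present at baseline. To resemble marked analgesia, stress would need to add several seconds consistently across the group, which I think unlikely with gentle handling.

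Next I wonder whether the dips themselves change the tail or the response, perhaps even creating the injury that ARA 290 needs. Water at 47.5°C is only mildly noxious, and the mouse ends each exposure by withdrawing, so six brief dips should not burn it. Residual warmth may shorten the second reading of a pair, but that applies at every time point, and the tail cools fully between sessions. The response is also largely a spinal reflex, leaving little room for learning over three sessions.

I therefore expect the ARA 290 group to stay essentially flat, with latencies at 30 and 60 minutes close to its own baseline and below the 30-second cut-off. As a rough estimate, the mean might wander by a second or two in either direction. Without a PBS-only group I could not assign such a small drift to drug or handling, but that does not undermine a screen for marked changes in normal heat sensitivity.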